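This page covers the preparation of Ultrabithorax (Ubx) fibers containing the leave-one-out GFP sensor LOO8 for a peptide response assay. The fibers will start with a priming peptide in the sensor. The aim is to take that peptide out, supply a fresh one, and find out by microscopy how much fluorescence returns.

1. Strip for 10 minutes in 0.1 M glycine-HCl, pH 2.0, with 1.0–1.25 M NaCl, to empty the sensor.
2. Wash three times, 10 minutes each, in pH 8.0 phosphate at that same salinity. Using an ordinary 0.5 M in both steps gives no significant recovery, while 1.5 M loses the signal in background. Which step needs the salt is unknown, so salt both.
3. Incubate overnight at 25°C with 120 µM peptide in phosphate containing 0.5 M NaCl, allowing rebinding.
4. Run matching fibers without peptide, because some glow survives stripping. Report the excess over this control.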